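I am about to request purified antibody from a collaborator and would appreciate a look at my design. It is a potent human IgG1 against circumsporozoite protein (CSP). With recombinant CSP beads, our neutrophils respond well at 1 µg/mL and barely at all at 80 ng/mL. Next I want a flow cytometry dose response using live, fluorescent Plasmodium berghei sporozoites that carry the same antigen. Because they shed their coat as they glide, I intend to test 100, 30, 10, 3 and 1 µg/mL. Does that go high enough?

It probably goes about a thousand times too high. Bead assays can greatly underestimate how well a potent antibody opsonizes live sporozoites, which can be phagocytosed robustly at low ng/mL despite shedding. Your doses would probably all exceed the informative range, and direct killing can begin at hundreds of ng/mL.

1. Put the highest concentration near your bead detection limit and work downward, using 125, 25, 5, 1, 0.2 and 0.04 ng/mL. This is the change that matters most.
2. Combine each dilution with roughly 10,000 sporozoites for 25 minutes at 37°C, keeping the volume and parasite source constant.
3. Add one neutrophil per parasite, spin them into contact, and continue for 25 minutes.
4. Measure uptake against wells lacking antibody. An Fc-silent variant should fall to that baseline. Also confirm that parasites survive the top dose alone.

Few data underlie this starting range, and it may not suit weaker antibodies or sera. Let the first plate guide you: dilute further if uptake stays high throughout, or add higher doses with viability monitoring if it has not leveled off. Then add points around the half-maximal response.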